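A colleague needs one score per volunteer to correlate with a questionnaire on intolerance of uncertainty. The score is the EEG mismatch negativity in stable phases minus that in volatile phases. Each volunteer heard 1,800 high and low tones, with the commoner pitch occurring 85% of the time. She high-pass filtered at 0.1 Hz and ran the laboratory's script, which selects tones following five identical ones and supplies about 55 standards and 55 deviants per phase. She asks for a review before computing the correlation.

Each score arises from four noisy averages, so its standard error is σ√(1/n₁ + 1/n₂ + 1/n₃ + 1/n₄), where σ is single-trial noise and each n is a trial count. Gentle filtering leaves drift that raises σ. Her 55 trials per average should give a convincing overall mismatch negativity, but the phase difference is smaller and carries about twice the error. That noise can hide the difference and will pull her correlation towards zero.

She should rebuild the scores requiring only two identical preceding tones. In both phases, any pitch change after at least two identical tones becomes a deviant, and the third tone of each run becomes a standard. This nearly doubles her trials and removes almost 30% of the error.

Before opening the questionnaires, she should declare these scores primary, include central electrodes around or just before 200 ms, and reserve the five-tone scores for a sensitivity analysis. Matching preceding run lengths across phases will check for local repetition effects. Support for two tones comes from one paradigm in young men, so she should compare estimates and confidence intervals under both rules.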